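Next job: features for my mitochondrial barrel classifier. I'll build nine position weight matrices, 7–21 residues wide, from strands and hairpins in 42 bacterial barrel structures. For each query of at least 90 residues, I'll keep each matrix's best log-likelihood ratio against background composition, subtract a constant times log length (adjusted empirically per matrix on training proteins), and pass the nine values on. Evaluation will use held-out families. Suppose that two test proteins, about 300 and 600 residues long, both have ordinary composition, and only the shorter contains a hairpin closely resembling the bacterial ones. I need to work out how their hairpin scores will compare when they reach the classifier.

Let's follow each protein to its final number. We slide a hairpin matrix along it, getting roughly 280 windows from the shorter and 580 from the longer. In the shorter, one window is a close match and scores highly. In the longer, we get only chance matches, since its composition is ordinary.

Next we keep the maximum. We lose the position and number of hits, but the good hairpin survives undiluted. Could the longer protein win simply by having twice as many tries? The best chance log-likelihood ratio grows roughly with log length, so doubling buys about 0.7 natural-log units, or one bit. A close match across a wide hairpin matrix should typically beat the best chance hit by several units.

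Then we subtract the length term, which has the right form to remove that small advantage. Could the fitted constant be off? Somewhat, but any positive value penalises the longer protein more, so it cannot reverse the shorter one's lead.

We therefore expect the 300-residue protein to reach the classifier with the clearly higher score on the matching hairpin matrices, while the 600-residue protein sits near the corrected background. Narrow strand matrices or unrelated hairpin matrices may separate them less.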